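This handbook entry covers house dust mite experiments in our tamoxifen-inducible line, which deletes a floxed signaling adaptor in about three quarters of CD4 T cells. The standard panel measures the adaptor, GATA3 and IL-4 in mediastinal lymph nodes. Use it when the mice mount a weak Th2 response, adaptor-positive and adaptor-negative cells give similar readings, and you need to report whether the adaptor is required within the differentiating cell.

The telling detail is that the adaptor-positive cells are a minority in a response fed by T cell IL-4. Their deleted neighbors may leave them without enough signal, so matching readings cannot exclude an intrinsic defect.

1. Compare adaptor-positive cells with cells from control mice given the same tamoxifen and allergen. Only separate animals reveal whether the internal reference is healthy. If it responds normally, use it. Otherwise, continue.
2. Build mixed chimeras, because the decisive test requires competent neighbors. Reconstitute irradiated CD45.1 hosts with CD45.1/CD45.2 control and CD45.2 mutant marrow at 1:1. Allow at least eight weeks for reconstitution, then induce deletion and challenge.
3. Calculate the expected gene-sufficient fraction as 1 − md, where m is the mutant share and d is deletion efficiency. For this line, mixing raises the pool of intact cells from 25% to 62.5%.
4. Gate live single CD4+ T cells and then each donor, leaving out surviving host cells. Select adaptor-negative mutant cells, since escapers would shrink any difference.
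5. Record GATA3+ IL-4+ frequency per donor. Add the GATA3-high to GATA3-low ratio and IL-4 positivity in each gate, because differentiation and cytokine production can fail separately.
6. Verify a robust control donor response, preferably against control-only chimeras. If it is weak, repeat with less mutant marrow, since two failing populations leave the question open.
7. Use a paired test, because donors within a mouse share an environment. Report an intrinsic defect if mutants remain impaired beside responding controls. If both are normal, report a probable environmental effect.

Do not substitute a Th2 polarization culture, whose added IL-4 may hide the requirement. This procedure rests on limited evidence, and cytokine shortage remains the presumed mechanism. Genotype sorted adaptor-positive cells to check for loss of one allele or protein lingering after deletion.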